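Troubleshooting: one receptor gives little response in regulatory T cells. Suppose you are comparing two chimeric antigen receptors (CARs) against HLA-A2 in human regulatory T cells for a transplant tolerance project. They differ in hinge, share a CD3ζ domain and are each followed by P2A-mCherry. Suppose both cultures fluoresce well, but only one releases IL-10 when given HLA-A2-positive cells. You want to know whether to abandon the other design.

The usual response is to equalize mCherry-positive cells, repeat the assay and discard the weaker receptor. This treats fluorescence as proof of CAR protein, when it shows only transduction. A culture with little receptor will fail again however carefully you match the counts.

**Possible cause.** One construct may express its marker well and its CAR poorly. This happens in retrovirally transduced primary human T cells with one CD8-hinge peptide-binder CAR linked to P2A-CD34. Over half the cells carry the marker, yet there is no significant interferon-gamma response. The same receptor is expressed and functional without the cassette, and the CD28-hinge version works in both formats. The frequency of this failure with other receptors and markers is not established, so test for it in your regulatory cells.

**Diagnosis.**

1. Collect cells carrying the very mCherry-linked constructs used in the assay, at similar fluorescent fractions. The responding construct cannot vouch for the other one.
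2. Prepare lysates from five million cells of each culture and from untransduced cells.
3. Load equal protein in adjacent lanes for a western blot.
4. Probe with anti-CD3ζ at 0.2 µg/mL, using an antibody whose epitope is in both CARs. Include GAPDH as the loading control.
5. Locate the cells' own CD3ζ with the untransduced lane, then compare the CAR bands above it. This measures total receptor and does not tell you how much reaches the surface.

**Action.** If the bands are comparable, a shortage of total CAR does not explain the difference, and you can continue with mCherry normalization. If one band is absent or much fainter, mCherry is misreporting that receptor, and the low IL-10 should not count against its design. Remove the marker cassette from both vectors so that the hinge remains the only variable, verify both proteins, and repeat the IL-10 assay with that pair.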